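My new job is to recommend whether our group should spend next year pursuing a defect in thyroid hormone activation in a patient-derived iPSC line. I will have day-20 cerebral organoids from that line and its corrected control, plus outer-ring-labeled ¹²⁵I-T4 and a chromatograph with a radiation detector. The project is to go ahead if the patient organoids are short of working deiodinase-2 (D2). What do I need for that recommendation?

The choice of sample matters most. Adding tracer to the cultures and collecting medium would be easy, but young cerebral organoids can release no detectable labeled T3 over a day while containing active D2. Both lines could look empty, hiding a real difference. That mismatch is known for day-20 male iPSC organoids from one protocol, which is reason enough not to rely on our medium unchecked. I'll use sonicates.

Age comes next. Activity can nearly triple within five days, so staggered harvests could imitate a disease effect. I'll collect independent batches of both lines at the same age.

On assay day, I'll clean up the tracer on LH-20. I'll rinse the organoids in cold PBS, sonicate them on ice in 0.1 M PBS containing 1 mM EDTA and 0.25 M sucrose, and determine protein.

Both lines get 0.5 µM T4, plus 10 nM unlabeled T3 to compete for deiodinase-3. That mixture works, though the T3 isn't shown to improve it. I'll first try 75 µg protein, 20 mM dithiothreitol and 100,000 cpm in 200 µL, for one to three hours at 37°C, always with tissue-free blanks. To stop, I'll try two volumes of cold methanol, then spin and dilute the supernatant with 20 mM ammonium acetate for the column.

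My pilot must show linear product formation, less than 20% of the T4 consumed, and similar amounts of labeled T3 and iodide. I expect around 1% conversion at most. Should T3 barely clear the blank, I'll repeat the pilot at 1–2 nM T4 and move both lines to that concentration.

Activity equals 2 × blank-subtracted share of counts in T3 × total pmol T4 ÷ (mg protein × hours), with the two restoring label lost as iodide.

I'll recommend the project only on a reproducible deficit in the patient sonicates, and describe it as reduced enzyme capacity, without claiming reduced T3 production in living cells.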